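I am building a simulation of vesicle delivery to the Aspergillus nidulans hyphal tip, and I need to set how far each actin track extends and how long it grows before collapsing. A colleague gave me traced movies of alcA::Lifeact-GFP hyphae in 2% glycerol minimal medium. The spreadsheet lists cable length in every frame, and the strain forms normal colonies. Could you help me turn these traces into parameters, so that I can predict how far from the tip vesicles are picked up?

Fitting those traces would give you tracks about three times too long that grow about six times too slowly. Growth time is length divided by speed, so it could be inflated more than tenfold, and your pickup zone would stretch much too far back. On glycerol, alcA makes enough Lifeact to stabilize cables even though colonies look fine. You need new movies before you fit anything.

1. Ask your colleague to regrow the strain overnight at 28°C in minimal medium with 2% threonine and an accurately measured 0.01% glucose, and to image without changing medium. Adding this small amount of repressor to the inducer gives less Lifeact than glycerol, while leaving enough to trace.

2. Have them bracket that glucose level in their own chambers, holding spore number, volume and culture age steady. Take the weakest signal you can follow. By 0.1% there will be almost none, while glucose-free threonine produces stable meshes.

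3. Request 30–60 s recordings with frames 100–200 ms apart, and discard cables that drift out of focus.

4. Compute each cable's growth and shrinkage speeds as length difference over time difference. Take its reach as the length just before collapse, and estimate growth time as reach divided by growth speed.

5. Inspect the values before using them. Reach should be around 2–5 µm and speeds around 0.4–0.6 µm/s, implying growth for several seconds to a little over ten. If speeds sit near 0.1 µm/s, repeat with slightly more glucose.

6. If available, obtain the same parameters from a separate alcA::GFP-tropomyosin strain on 2% glycerol, where that marker is close to native abundance.

7. Run the simulation with each parameter set. The evidence for the mixed medium is slim, and it may leave mild stabilization, so also try moderately shorter, faster tracks and report how much the pickup distance moves.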